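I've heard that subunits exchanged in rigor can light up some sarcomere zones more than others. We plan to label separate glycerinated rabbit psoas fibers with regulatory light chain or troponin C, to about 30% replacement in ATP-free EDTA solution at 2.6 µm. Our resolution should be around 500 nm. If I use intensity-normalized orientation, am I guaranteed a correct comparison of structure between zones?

Each pixel collects light from whichever molecules took up label, blended with their neighbors by the optics. With your protocol, light chain is brightest near the thick filament's center, and troponin C in the I-band. Easier access to uncrowded sites may contribute, or rigor attachment may alter exchange. Results differ across labs, so check your own pattern.

Normalizing does remove overall brightness. Obtain P2 = (3⟨cos²θ⟩ − 1)/2, for probe-to-filament angle θ, from the four parallel and perpendicular excitation and emission pairings. Its profile is largely insensitive to this unevenness for both subunits. That falls short of guaranteeing every zone: P2 sees only labeled molecules, and at 500 nm the two P-zones merge across the bare zone.

Measure your point spread function (PSF) and compare total intensity with a blurred uniform model. A workable zonal fit is observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], with ρ for label density and ⊗ for convolution. Start nonspecific binding at an adjustable 10%. If intensities mismatch, fit ρ by zone too. Agreement with whole-fiber P2 won't validate individual zones.

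Use P2, and accept the zonal differences that hold under both density models.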